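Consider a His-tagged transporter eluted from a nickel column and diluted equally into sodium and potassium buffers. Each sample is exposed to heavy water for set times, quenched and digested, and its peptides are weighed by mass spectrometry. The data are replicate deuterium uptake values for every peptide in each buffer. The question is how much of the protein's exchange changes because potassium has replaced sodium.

Each measurement is the imidazole-free uptake, U, plus a state-specific contribution from residual imidazole, I. Subtracting gives

ΔD = [U(K+) − U(Na+)] + [I(K+) − I(Na+)].

The second bracket vanishes only when the responses match, which equal concentrations cannot guarantee and replication cannot achieve. For serotonin transporter TM10 and the TM12/C-terminal helix, I(K+) can be positive while I(Na+) is near zero. Other proteins need their own test.

Therefore, remove imidazole and measure ΔD to obtain the first bracket, the ion effect. Then restore imidazole in both buffers. The change in ΔD is the bias.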